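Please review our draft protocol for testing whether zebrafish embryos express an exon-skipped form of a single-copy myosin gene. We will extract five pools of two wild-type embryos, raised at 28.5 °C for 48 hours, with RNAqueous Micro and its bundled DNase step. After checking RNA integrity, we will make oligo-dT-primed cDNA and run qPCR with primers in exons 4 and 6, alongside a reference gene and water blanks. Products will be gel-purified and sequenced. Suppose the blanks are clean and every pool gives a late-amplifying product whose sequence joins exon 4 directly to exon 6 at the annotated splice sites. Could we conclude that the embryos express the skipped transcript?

Let's ask what else could give us that exact sequence. A late product makes us think of residual genomic DNA, especially as DNase treatment can be incomplete and we have no control without reverse transcriptase. But the genomic template still contains exon 5 and both flanking introns, so it cannot simply be copied into an exon 4 to exon 6 junction. An intronless retrocopy could supply one, but the gene is single-copy, and such a copy would itself have to lack exon 5. The missing control therefore doesn't threaten this result.

Primer dimers and unrelated products are excluded by the sequence. Zebrafish have many related myosins, but the sequence between the primers should identify our locus as well as the junction. Carryover of an earlier amplicon would be more convincing as a mimic, yet we have clean blanks and no stated source of skipped template, such as a construct or morphant sample handled alongside.

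Could the enzymes have made the junction from full-length message? Reverse transcriptase can jump across structured RNA, and incomplete PCR products can recombine. Those events generally follow short stretches of repeated sequence and have no particular reason to land on annotated splice boundaries. Finding the precise donor-to-acceptor join in five separate pools is much better explained by splicing.

We should also consider that the skipped and full-length templates differ in how well they amplify. The shorter product has an advantage, while oligo-dT priming may underrepresent exons near the 5′ end of a long myosin message. Both effects complicate any estimate of abundance, but neither creates the junction. Likewise, the transcript might be an occasional splicing error that never makes useful protein, but it would still be expressed.

So yes, we could conclude that wild-type embryos at 48 hours express the skipped transcript, with little risk of an artifact, and we can run the protocol as drafted. Its abundance and function would remain open.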